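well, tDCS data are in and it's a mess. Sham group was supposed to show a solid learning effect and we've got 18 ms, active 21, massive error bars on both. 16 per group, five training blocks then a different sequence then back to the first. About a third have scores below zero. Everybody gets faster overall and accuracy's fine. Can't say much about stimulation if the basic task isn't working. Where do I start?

Start by plotting each person's reaction times across all seven blocks, split by which sequence they trained on. An 18 ms effect is plausible after short training, so the spread is the bigger clue. I'd check three things, in this order.

First, the score may be noisy. Drop errors, post-error trials and each block's first two trials, then subtract the average of the medians for blocks five and seven from the median for block six. Using both neighbours offsets practice and fatigue. If odd and even trials give very different scores, noise could explain your negatives.

Second, the sequences may differ in difficulty. If you counterbalanced and the negatives cluster in one assignment, that's your likely cause, so include assignment in the model. Compare location frequencies, reversals and shared triplets, and confirm in the logs that the sequence really switched.

Third, if the new sequence repeats, people may adapt within two or three cycles, then need a few to readjust in block seven. Both would shrink your score. Plot it cycle by cycle, looking for early slowing that fades. If it does, compare block six's first two cycles with the end of block five. Short windows are noisier, so report the whole-block score too, and treat that reanalysis as exploratory.

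If none of these helps, training was probably too brief, as overall speeding can be just practice. Pilot without stimulation, using eight to ten blocks of about 100 trials and two matched, nonrepeating test blocks. Report the current group difference with its confidence interval, since 16 per group only reliably detects effects around one standard deviation.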